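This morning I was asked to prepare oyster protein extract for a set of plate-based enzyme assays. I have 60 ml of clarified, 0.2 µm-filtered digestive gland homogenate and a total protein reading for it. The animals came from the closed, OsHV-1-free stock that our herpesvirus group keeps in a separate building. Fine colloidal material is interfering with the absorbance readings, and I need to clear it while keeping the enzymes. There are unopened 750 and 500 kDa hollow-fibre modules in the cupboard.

My instinct is to take the more open membrane. Is there any reason to distrust it here?

I would distrust it if I were making a noninfectious filtrate from heavily infected tissue. A small percentage of OsHV-1 can slip through 750 kDa, and when the starting dose runs into millions, the remainder can still kill injected oysters. In that job I'd begin at 500 kDa and test the permeate in animals.

These oysters come from virus-free stock, though, and the modules are unused. There is no viral load to leak through, so I can choose on ordinary grounds of clarity and protein recovery. The 750 kDa module will probably let more enzyme pass.

I'll rinse it, equilibrate it with assay buffer and run the extract cold, keeping a little feed for comparison. Then I'll measure background absorbance, total protein and activity in feed and permeate, correcting for volume. If the haze has gone and enough activity remains, I'll aliquot the permeate and hand it over.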